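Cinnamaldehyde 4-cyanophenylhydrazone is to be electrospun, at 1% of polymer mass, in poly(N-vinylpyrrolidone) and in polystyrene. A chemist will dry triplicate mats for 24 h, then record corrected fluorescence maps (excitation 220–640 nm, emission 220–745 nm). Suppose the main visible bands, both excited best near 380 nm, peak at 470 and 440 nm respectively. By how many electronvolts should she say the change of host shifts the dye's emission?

Using E = 1240/λ, the peaks lie at 2.82 eV in polystyrene and 2.64 eV in poly(N-vinylpyrrolidone), a difference of 0.18 eV.

Because the mats are 99% polymer, host fluorescence could mislead her if it rivalled the dye's under 380 nm excitation. However, polystyrene absorbs mainly below 290 nm, and poly(N-vinylpyrrolidone) absorbs and emits only feebly when excited at 380 nm. The conjugated hydrazone absorbs strongly there, so 1% is ample to dominate, and the shared excitation maximum fits the same emitter in both mats.

She should report a red shift of about 0.18 eV on going from polystyrene to the more polar poly(N-vinylpyrrolidone).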